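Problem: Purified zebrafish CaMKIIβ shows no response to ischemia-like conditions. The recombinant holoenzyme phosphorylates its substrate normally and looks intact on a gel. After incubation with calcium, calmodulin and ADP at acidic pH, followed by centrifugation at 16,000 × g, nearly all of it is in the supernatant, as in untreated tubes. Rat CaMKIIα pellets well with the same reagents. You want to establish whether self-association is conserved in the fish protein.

Recording the fish kinase as unable to cluster could be a false negative. Induced CaMKIIβ clusters largely stay suspended at 16,000 × g, probably because they are smaller or less dense than α clusters. Your α pellet confirms the reagents, but it cannot show that the spin collects β. Repeat the assay at 100,000 × g.

1. Pre-clear the stock at 100,000 × g for 45 min at 4 °C and keep the supernatant. Gentler clearing can leave old aggregates that would pellet later.
2. Incubate 0.5 µM kinase for 5 min at room temperature in low-salt buffer, pH 6.4, with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Use β alone, since α can carry it into the pellet.
3. Prepare non-induced controls at pH 7.4 with EGTA, leaving out calcium, calmodulin and ADP.
4. Centrifuge equal volumes of both at 100,000 × g for 30 min at 4 °C. This is the change that matters most.
5. Quantify kinase in the pellet (P) and supernatant (S). Report P/(P + S) for each condition and the ratio of induced to control.
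6. Spin parallel reactions at 16,000 × g, including α as a positive control.

An induced increase at both forces indicates large clusters. An increase only at the higher force suggests smaller or looser ones. Expect β to respond less than α even then.

Some free holoenzyme will pellet at high speed, but the controls measure this, whereas clusters left in the supernatant cannot be corrected for. If the controls mostly pellet, recheck the stock and try a shorter spin.

These settings are a working condition and have not been optimized. Fish β may behave differently from mammalian β, so use your own comparison of the two forces to decide what it needs.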